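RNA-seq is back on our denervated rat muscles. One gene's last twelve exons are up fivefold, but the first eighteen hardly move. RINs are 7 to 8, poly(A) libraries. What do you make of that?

I'd suspect denervation has activated an internal promoter near exon 19, producing a shorter transcript. The main alternative is 3′ bias, which poly(A) libraries can show at those RINs, especially if the denervated samples are more degraded.

Look at the coverage in IGV, split by strand if possible. A sharp step across replicates, perhaps with a new first exon splicing into exon 19, supports an internal start. If an antisense lncRNA starts nearby, check whether it rose too, since its promoter may fire both ways. A gradual ramp that also appears in other long genes points to degradation, in which case include RNA quality in your model.

Confirm with qPCR on either side of the step using random-primed cDNA, then map the start by 5′ RACE. If the short transcript retains a reading frame, look for its protein with a C-terminal antibody.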